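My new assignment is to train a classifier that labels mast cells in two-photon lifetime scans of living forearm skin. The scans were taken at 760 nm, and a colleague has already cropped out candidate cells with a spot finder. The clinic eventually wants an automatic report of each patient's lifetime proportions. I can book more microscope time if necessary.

Each crop exists because a cell cleared a brightness threshold. In dermis, unlike unsensitized cultures, short-lifetime cells are the brighter group, by roughly 2.5 to 2.7 times. My training set therefore probably underrepresents long-lifetime cells, and the reports would inherit that bias.

Before training, I will lower the threshold and measure binned counts from faint, long-lifetime cells. Keeping power safe and constant, I will scale exposure by photons needed divided by photons those cells delivered. If rescanning this way increases their share, I will rebuild the training set.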